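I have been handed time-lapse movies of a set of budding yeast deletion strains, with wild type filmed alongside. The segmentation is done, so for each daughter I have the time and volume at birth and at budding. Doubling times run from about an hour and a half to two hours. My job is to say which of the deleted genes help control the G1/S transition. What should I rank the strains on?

Volume gain is tempting, but log gain equals growth rate times G1 duration. At these doubling times, daughters born equally large wait about equally long, so my slow strains would gain less and seem to have lost an inhibitor. Real delays could vanish too.

I need minutes. Within shared birth-size bins, I'll subtract wild-type median G1 duration from the mutant's, then average the differences. Negative suggests a lost inhibitor, and positive a lost activator. I'm assuming that mutations slow cells as poor nutrients do, and I'll check that our wild type keeps its timing across carbon sources.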